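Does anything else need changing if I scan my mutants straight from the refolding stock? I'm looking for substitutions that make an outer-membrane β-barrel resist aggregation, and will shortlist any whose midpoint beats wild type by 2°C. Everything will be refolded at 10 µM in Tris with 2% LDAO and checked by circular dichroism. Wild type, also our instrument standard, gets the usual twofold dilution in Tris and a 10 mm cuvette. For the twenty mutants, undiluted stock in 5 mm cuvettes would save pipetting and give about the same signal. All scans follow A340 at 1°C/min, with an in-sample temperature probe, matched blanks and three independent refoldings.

Twice the protein in half the path length gives the same absorbance for a simple chromophore, which is why the shortcut looks equivalent. At 340 nm, however, the signal is scattering from aggregates, and the temperature at which they form depends on what is in the solution. Wild type would be scanned at 5 µM in 1% LDAO, and every mutant at 10 µM in 2% LDAO. A shorter cuvette cannot undo that difference.

Aggregation requires molecules to meet and is usually irreversible, so its midpoint during a ramp is partly kinetic. More protein tends to bring it earlier. More detergent can keep unfolding barrels soluble and delay it, and may alter the stability of the folded barrel too. Could these effects cancel? The detergent-to-protein ratio is unchanged, and both solutions are far above the critical micelle concentration, so protein per micelle is nearly the same. That may soften the shift, but it does not guarantee equal collision rates or aggregate growth. I cannot predict the net direction, or assume that it is small against a 2°C cutoff.

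The other controls do not reach this problem. The in-sample probe handles different thermal lag in the two cuvettes, matched blanks remove buffer background, and circular dichroism checks the starting fold. Three independent refoldings would simply reproduce any concentration offset three times. Since only wild type is diluted, that offset would look like an effect of mutation, either promoting neutral substitutions or hiding useful ones.

The comparison needs matching conditions, but that does not require diluting sixty mutant samples. Wild type is already being refolded at the same stock concentration, so matching it to the mutants costs only three more scans.

Scan the mutants undiluted, and add undiluted wild type from each of its three refoldings in the 5 mm cuvettes. Judge the 2°C improvement against that midpoint, keeping the usual diluted wild type solely as the instrument standard.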